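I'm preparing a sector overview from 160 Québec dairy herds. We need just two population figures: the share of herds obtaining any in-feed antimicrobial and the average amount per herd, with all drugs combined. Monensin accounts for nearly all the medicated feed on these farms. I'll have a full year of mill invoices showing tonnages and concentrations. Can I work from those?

Yes. Invoices fall short when you need to identify herds obtaining medically important drugs, because premixes sold by veterinarians bypass mills. That question calls for veterinary records. You want only pooled population figures dominated by monensin, an ionophore, and for those, invoices, interviews and veterinary records give similar answers.

Divide the number of herds with an antimicrobial delivery by 160. Multiply each delivery's feed mass by its drug concentration in matching units, add up the amounts, and divide by 160. Label both results as covering all in-feed antimicrobials together, and go ahead with invoices alone.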